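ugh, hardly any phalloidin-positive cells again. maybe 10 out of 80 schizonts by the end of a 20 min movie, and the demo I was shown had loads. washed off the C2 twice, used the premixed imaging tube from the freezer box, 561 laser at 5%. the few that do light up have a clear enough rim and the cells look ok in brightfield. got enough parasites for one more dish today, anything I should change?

My best bet is that you are stopping too early. The premix probably contains E64, which keeps porated cells from bursting but can also delay poration, so most may light up after 20 minutes. That delay isn't seen everywhere, so if the old dish is still warm, look at it now. Lots of new positives would mean you just stopped early. Your clear rims suggest the laser is fine.

Before using the last dish, check the negative cells in brightfield at the end of your movie:

1. If many have burst, the E64 is missing or weak. Make the mix fresh in warm medium, with 50 µM E64 and phalloidin at the demo's concentration.
2. If the merozoites still sit tightly in intact vacuoles, egress is slow or hasn't started. E64 could do this, but so could cooling or leftover C2, so prewarm the stage, dish and washes to 37°C, remove all the supernatant each time, and add a quick third wash.
3. If they aren't fully segmented, they are too young. Give the remainder another hour or two in C2.
4. If the merozoites are loose inside the red cell but there is no rim, poration may be lagging or the phalloidin may be weak, so use fresh dye and wait longer.

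Record for 45 minutes this time, keeping the E64 if you just want to see whether cells porate. If you need to know when, leave it out and use fast frames, since cells burst seconds after poration. At the end, check an unilluminated field too, and lower the exposure if it did better.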